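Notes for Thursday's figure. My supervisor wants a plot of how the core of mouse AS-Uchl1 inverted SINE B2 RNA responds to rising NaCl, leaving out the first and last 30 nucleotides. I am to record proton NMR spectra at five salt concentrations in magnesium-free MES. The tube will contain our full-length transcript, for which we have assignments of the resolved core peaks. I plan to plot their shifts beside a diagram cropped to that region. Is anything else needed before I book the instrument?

Those boundaries catch my eye. Physically removing 30 nucleotides from each end of this RNA disrupts its native core pairing when magnesium is absent, although trimming the 3′ end further restores it. If I were transcribing a shortened piece, I would compare its imino proton spectrum, which reports base pairs, with the full-length spectrum before trusting it.

But I am only cropping a figure. Every nucleotide will still be in the tube, and the peaks I follow will come from the core within the intact molecule. Leaving residues off a plot cannot alter their pairing, so I have no construct boundaries to test.

I'll run an ordinary titration, holding pH and temperature steady and referencing each spectrum in the same way. For each assigned core peak, I'll subtract its starting chemical shift from its shift at each salt concentration. The caption will say that the measurements come from full-length RNA and that only the core is displayed. I'm booking the instrument today.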